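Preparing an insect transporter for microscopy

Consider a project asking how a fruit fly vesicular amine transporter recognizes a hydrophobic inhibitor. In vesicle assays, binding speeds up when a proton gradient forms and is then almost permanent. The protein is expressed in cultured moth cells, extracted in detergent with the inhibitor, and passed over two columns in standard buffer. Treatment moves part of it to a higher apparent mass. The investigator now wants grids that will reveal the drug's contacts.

Add the inhibitor to the purified protein, even though it was present during extraction. Begin with 100 µM for two hours on ice, ensuring that drug molecules outnumber binding sites.

Kinetics measured in energized membranes are an unreliable guide to behavior in detergent. An early dose may never bind, or may be lost on the columns, leaving a vacant site either way. A gradient that accelerates binding, however, need not be essential to it, which is why loading after purification can succeed.

The gain in mass demonstrates neither a filled site nor self-association. Drug treatment can favor capture of a complex from the expression host. Inspect the fraction's color and gel pattern, and search its peptides against moth proteins. A uniform complex may help align an otherwise small particle. In that case, dose at extraction to obtain the particle and again at the end to fill the pocket.

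This practice rests on one transporter in one host, and findings elsewhere are mixed. Test it by reconstructing samples with and without the final incubation and comparing their pockets and conformations.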